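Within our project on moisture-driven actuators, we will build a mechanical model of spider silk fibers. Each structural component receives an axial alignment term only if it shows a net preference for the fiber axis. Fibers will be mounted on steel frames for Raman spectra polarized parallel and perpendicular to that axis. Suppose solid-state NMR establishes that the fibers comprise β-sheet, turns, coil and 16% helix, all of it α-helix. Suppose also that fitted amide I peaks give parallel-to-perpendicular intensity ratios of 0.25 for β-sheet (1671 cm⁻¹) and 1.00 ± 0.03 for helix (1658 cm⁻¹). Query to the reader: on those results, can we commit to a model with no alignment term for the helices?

A ratio of one is what randomly oriented helices would give, but I need to consider whether aligned helices could give it too. Scrambled polarization or badly mounted fibers would push every band toward unity. The β-sheet ratio of 0.25 in the same spectra excludes that, and has the expected sense for carbonyls lying across axially aligned strands. An instrumental bias would have to cancel the helix anisotropy almost exactly, which would be quite a coincidence.

Could the band simply be insensitive to orientation? That would worry me for threefold helices of the kind associated with glycine-rich silk, whose carbonyl geometry is very different. Here, though, NMR establishes that all the helix is α-helix. Its carbonyls run nearly along the helix axis, and its amide I tensor is distinctly anisotropic, so axial alignment should raise the ratio well above one.

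Overlap deserves more thought, because coil and turns scatter near 1658 cm⁻¹ and helix is only 16% of the material. Some isotropic intensity could enter the fitted peak, but it would dilute a preference without erasing it. Even if half the peak were coil, the helix ratio would remain within roughly 0.06 of unity, leaving very little alignment. Leakage from the β-sheet peak could oppose a parallel signal, but that peak is fitted separately, and the error would again need to be just the right size.

Helices tilted near the magic angle, or balanced axial and transverse populations, could also look isotropic. I cannot exclude those arrangements, but they have essentially no net axial preference, which is the criterion the model uses.

I would commit to the model with no alignment term for the helices. On these results, I am confident that they have no meaningful net preference for the fiber axis.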